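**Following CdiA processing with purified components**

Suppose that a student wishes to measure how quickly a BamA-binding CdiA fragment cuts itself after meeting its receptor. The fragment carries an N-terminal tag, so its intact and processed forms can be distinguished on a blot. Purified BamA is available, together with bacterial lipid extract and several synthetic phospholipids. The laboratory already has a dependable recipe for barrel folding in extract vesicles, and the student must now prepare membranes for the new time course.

The student should reconstitute BamA in DMPC (14:0 phosphatidylcholine). CdiA appears to insert itself after docking, so the folding recipe is a poor guide, and extract is likely to give no cleavage. Useful activity is expected from saturated C10–C14 phosphatidylcholines, with C14 best. Thin bilayers need not obscure receptor dependence: after four hours at 25 °C, expect most of the fragment to be cleaved with BamA and around a tenth without. These preferences are established for only one fragment, so other constructs warrant comparing lipids with and without receptor.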